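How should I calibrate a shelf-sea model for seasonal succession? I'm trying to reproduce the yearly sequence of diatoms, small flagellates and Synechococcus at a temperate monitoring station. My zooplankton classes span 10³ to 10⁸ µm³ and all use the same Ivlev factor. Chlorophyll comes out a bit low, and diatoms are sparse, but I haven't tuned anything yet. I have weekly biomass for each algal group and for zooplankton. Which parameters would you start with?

People usually raise diatom growth or adjust the common grazing refuge until chlorophyll matches. That can repair the total while leaving the wrong algae in charge. Your Ivlev factor relaxes grazing at the same food level for every consumer, which tends to spare tiny cells that already win on nutrients.

Fix that structure first.

1. Assign thresholds by grazer volume V in µm³, using T = 0.012·V^0.27 mmol C/m³. Yours will span roughly 0.08 to 1.7, so small grazers keep eating while diatoms get room to accumulate.
2. Add up each grazer's preference-weighted prey, F, and calculate X = max(F − T, 0).
3. Use gmax·X/(X + k)·(1 − exp(−ΛX)) for specific ingestion and share it among the prey. Here gmax is the maximum rate, k is half-saturation and Λ is 1 m³/mmol C.
4. Repeat with 0.025 replacing 0.012, and with one threshold for everyone as a control.

Choose using your weekly group succession and zooplankton-to-phytoplankton carbon ratio. The rule is not established for shelf seas generally, so that local check matters. Tune growth rates afterward.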